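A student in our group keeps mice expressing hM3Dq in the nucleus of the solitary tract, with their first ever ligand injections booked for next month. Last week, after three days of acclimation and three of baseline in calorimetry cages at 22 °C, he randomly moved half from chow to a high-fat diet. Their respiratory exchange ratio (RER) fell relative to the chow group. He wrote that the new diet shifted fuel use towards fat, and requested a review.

A hasty verdict would blame this low RER on overdriven brainstem neurons and send him off to run a dose series. That concern applies when an agonist, such as CNO at 1 mg/kg, activates hM3Dq strongly enough to produce a torpor-like state. One then works down towards 0.03 mg/kg to find a dose that preserves temperature and expenditure. These mice, however, have never received a ligand. Nothing has been given to drive the receptor, and both diet groups carry it. His ordinary reading is right, and he can finish the analysis in the standard way.

1. Confirm the gas calibration and flow records, and exclude the acclimation days and any intervals when cages were open.
2. Calculate RER as VCO2/VO2, and average it for each mouse over the light and dark phases separately, since feeding follows a daily rhythm.
3. Convert food eaten into kilocalories, allowing for spillage, because the diets differ in energy density.
4. Using gas volumes in ml/h, obtain fat oxidation in mg/h from 1.67 × (VO2 − VCO2) and expenditure in kcal/h from (3.941 × VO2 + 1.106 × VCO2)/1000. These put absolute amounts beside the ratio.
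5. Compare the diets with each animal's baseline as a covariate, treating the mouse as the experimental unit, and give differences with confidence intervals.
6. Report diet composition, body weights and housing temperature.

Oxidising fat gives an RER near 0.7, whereas carbohydrate gives about 1.0, so a fall is just what a fattier diet should produce. His sentence can stand as written, and it needs no further experiment.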